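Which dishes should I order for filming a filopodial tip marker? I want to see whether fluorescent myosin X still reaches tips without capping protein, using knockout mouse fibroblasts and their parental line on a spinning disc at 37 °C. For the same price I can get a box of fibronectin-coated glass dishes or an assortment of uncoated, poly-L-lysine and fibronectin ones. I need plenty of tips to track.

Your supply of things to measure depends on cell shape, and the dish helps set that shape. Cells pulled flat by strong attachment may stop putting out thin projections, probably because the membrane is under too much tension.

With the single box, you could get nicely stationary knockouts and far fewer tips than you hoped for, unless the extra myosin X induces enough filopodia by itself. You might even blame the scarcity of bright spots on faulty myosin delivery.

Buy the assortment. Fibronectin conceals the filopodia phenotype in these knockouts, giving you stress fibers and oversized focal adhesions instead. They form lots of filopodia on bare glass or poly-L-lysine, though how many more hasn't been established. Seed both lines thinly on each type, keeping serum the same, and look at around 3, 6 and 18 hours. Film at the first point when both have attached and the parental cells have finished spreading. Take short stacks to catch raised filopodia, and track only tips that advance, since loosely attached cells can also leave retraction fibers.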